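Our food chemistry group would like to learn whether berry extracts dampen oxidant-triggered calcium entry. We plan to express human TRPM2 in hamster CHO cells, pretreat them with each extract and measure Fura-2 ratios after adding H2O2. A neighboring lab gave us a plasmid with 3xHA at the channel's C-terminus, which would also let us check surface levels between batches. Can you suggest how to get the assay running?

Start by shortening the tag, or your extracts will probably have little signal to dampen. That triple epitope leaves human TRPM2 almost unresponsive to H2O2 and severely lowers ADP-ribose currents, even though the protein would pass your surface check. Mutate the codon just after the first HA copy to a stop and confirm the change by sequencing. The single-copy channel regains most of its activity. This behavior is known from HEK-293 cells and recovery may be incomplete, so compare peroxide responses in single-HA, untagged and mock-transfected CHO cells before testing extracts.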